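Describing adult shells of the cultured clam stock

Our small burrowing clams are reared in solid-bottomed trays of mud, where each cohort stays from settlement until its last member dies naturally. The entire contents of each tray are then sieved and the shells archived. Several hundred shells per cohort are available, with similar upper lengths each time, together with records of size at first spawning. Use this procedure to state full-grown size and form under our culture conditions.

1. Note the source of the shells on the record sheet. Field collections made with skimming gear or small cores can miss large animals and need deep, bulky samples or a qualified description. Our archive holds whole trays of completed lives, so that concern does not apply.
2. Measure length, height and width on every intact shell. All the mud was sieved, so these measurements represent the cohort regardless of where each clam burrowed.
3. Enter the greatest length as the stock's maximum, with no allowance for uncaught animals. A rare large individual would have been recovered with the rest, and none remains alive to grow further.
4. Describe outline and sculpture from the largest shells, and photograph a few smaller ones alongside. Shape can alter with growth, and users need to recognise all stages.
5. List length at first spawning on its own line, because breeding may begin before growth ends.
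6. Add temperature, diet and stocking density, then file the description as final. These details define the conditions to which the figures apply.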